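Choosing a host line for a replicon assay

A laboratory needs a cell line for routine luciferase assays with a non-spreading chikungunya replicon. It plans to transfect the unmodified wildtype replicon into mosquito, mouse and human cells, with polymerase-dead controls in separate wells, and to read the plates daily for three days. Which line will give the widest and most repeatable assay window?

The usual approach is to compare reporter signals, and its flaw is that light does not identify the genome that produced it. This matters when a mutant works in only some cells. One double-alanine chikungunya replicon, defective in mammalian cells, looks normal in mosquito cells, where wildtype sequence can take over within three days. Interpreting such a mutant requires sequencing across the mutation in RNA collected from the bright cells at 48 to 72 hours.

Here the replicon under comparison is wildtype from the start. It has no introduced defect to lose, and no claim about particular residues rests on the result. The reporter comparison therefore answers the question.

Transfect replicate wells with equal amounts of RNA, and hold each line at its normal culture temperature. At each time, divide the mean wildtype signal by the mean polymerase-dead signal in the same line. Repeat on separate days to assess consistency. Choose the line and reading time that give a large, repeatable ratio while the cells remain healthy.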